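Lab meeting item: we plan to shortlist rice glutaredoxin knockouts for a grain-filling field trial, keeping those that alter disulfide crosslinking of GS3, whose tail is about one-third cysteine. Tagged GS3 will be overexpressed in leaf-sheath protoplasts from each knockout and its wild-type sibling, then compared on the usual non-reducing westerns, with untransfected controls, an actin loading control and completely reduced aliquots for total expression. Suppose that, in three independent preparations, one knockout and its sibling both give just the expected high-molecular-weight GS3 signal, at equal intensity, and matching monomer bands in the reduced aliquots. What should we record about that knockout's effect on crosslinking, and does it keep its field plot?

Let's first see what the controls settle. Untransfected cells establish that the signal is tagged GS3, actin covers loading, and the matching reduced monomers exclude an expression difference masking a change. Three preparations make a chance match unlikely. We can trust that GS3 from both genotypes looks equally crosslinked by the time it reaches the gel.

What we need, though, is its state inside the cell. A tail that is one-third cysteine can form and exchange disulfides readily once lysis dilutes the cell's reducing systems and exposes it to air. Omitting reductant does not prevent this, and neither does SDS. Our protocol mentions no acid quench or thiol-blocking step, so two samples that began with quite different crosslinking could both end as the same high-molecular-weight material. That artefact would repeat in every preparation and pass all our controls.

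Does the pattern reassure us? We see only high-molecular-weight signal, with no monomer even in the wild type, which is just what oxidation running to completion would produce. It could also be real crosslinking, perhaps encouraged by overexpression, but then our readout is already at its ceiling. Losing a glutaredoxin would most plausibly increase oxidation, and we have no monomer pool left whose loss would reveal that. Either way, equal bands cannot establish equal crosslinking in the cells.

Dropping this line would therefore carry a real risk of discarding a true hit. We record its effect as undetermined and hold its plot while we repeat the comparison, quenching intact protoplasts in trichloroacetic acid and solubilising with excess N-ethylmaleimide. We should also lower GS3 expression to seek a wild-type pattern with resolvable monomer or small oligomers, since a match would justify releasing the plot only if the assay had room to show a change.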